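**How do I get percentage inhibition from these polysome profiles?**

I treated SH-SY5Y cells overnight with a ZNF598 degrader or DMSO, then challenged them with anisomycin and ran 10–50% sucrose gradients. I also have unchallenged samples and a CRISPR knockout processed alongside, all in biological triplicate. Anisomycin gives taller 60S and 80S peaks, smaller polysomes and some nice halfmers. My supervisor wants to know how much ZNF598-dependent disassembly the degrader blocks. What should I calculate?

**Best answer**

Anisomycin-induced halfmers persist in human cells without ZNF598, whereas the shift from polysomes into 60S and 80S is suppressed. That shift is therefore the thing to quantify. Counting halfmers and expecting them to vanish would understate your degrader's effect. They might include stalled initiation complexes, although that is unproven, so give them their own plot.

Divide the polysome, 60S and 80S areas by total ribosomal absorbance, excluding the shoulders from those peaks consistently. Keep 80S in, even if you expected splitting to yield only subunits. For every region, let Δ be challenged minus unchallenged, and calculate:

Inhibition (%) = 100 × (ΔDMSO − Δdegrader)/(ΔDMSO − Δknockout)

Combine the percentages by averaging, using only regions with a DMSO-to-knockout gap well above replicate scatter. An effective degrader should leave polysomes higher and both other peaks lower than in challenged DMSO cells. Base the error bars on your biological replicates.

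Support for this score comes from genetic deletion in a single line, so test it for acute degradation. Look for shifted baselines, and add degrader to the knockout, where an on-target effect should disappear.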